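A microbiologist would naturally assume that a deletion shared by test and control strains cancels out. Yet when a polysaccharide gene is removed to make Vibrio fischeri less sticky, a regulator can appear to repress a promoter that it barely affects in intact bacteria. The reason is unknown.

Likewise, a mouse geneticist may credit rapid retinal degeneration to the rd6 mutation for which a colony was bought, when some animals also carry two copies of another, rd10. The mechanisms need not match, but in both cases the background changes the apparent size of an effect.

Worked case

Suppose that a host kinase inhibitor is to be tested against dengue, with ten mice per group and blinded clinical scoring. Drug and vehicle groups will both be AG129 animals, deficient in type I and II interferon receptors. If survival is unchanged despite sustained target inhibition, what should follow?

Both groups share a defect, which cancels only if the treatment doesn't interact with it. The receptor loss resembles the convenient bacterial deletion and, like rd10, could shape a result attributed to something else. Here, though, the likely error is underestimation, and a rejected candidate.

Host-directed antivirals may require interferon signaling without any hint from their known mechanism. As this is only suggested, check it before rejecting the inhibitor. Run four macrophage groups, AG129 and wild-type, each with vehicle or nontoxic drug, and test the genotype-by-treatment interaction on log titer. Inhibition confined to wild-type cells makes the mouse result inconclusive. Because the strains also differ elsewhere, confirm the cause with receptor blockade or background-matched knockouts.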